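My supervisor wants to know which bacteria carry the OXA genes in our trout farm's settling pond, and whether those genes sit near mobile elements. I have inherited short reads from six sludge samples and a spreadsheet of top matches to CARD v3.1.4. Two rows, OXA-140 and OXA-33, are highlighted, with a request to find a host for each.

Before hunting for two hosts, I need to know that there are two genes. A top match only shows that a read fits a reference, and others may fit equally well. In this CARD release, both highlighted entries are cut-down copies of OXA-4. I could end up inventing separate histories for a single gene. Borrowing the known hosts of OXA-1 would be no better, as that assumes both the allele and its carrier.

So I'll start by lining up the family's references, checking lengths, and folding each wholly contained entry into its complete allele. Then I'll assemble the samples separately and look for all 831 bp of OXA-4. A perfect hit to a short entry won't settle it. I need the runner-up hits, reference coverage, and remapped reads agreeing at the distinguishing bases.

Only then can I compare the gene's depth, counting each read once, with its contig's depth. Split counts would make the gene look too scarce for its contig. Similar depths support that context, excess gene depth suggests other locations, and excess contig depth suggests copies lacking the gene. Any host I infer from flanking genes will remain tentative.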